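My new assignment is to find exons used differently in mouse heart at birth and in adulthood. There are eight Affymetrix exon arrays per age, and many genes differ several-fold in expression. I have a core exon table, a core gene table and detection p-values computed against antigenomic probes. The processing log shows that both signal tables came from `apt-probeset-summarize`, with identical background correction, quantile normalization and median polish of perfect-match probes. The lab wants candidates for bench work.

With expression changing this much, I need to know whether subtracting the gene will really cancel it. That fails when genes are summarized with IterPLIER and exons with PLIER. The gene estimate tends to swing further, so rising genes seem to skip exons and falling genes seem to include them.

The log settles this. Both of my tables came from the same median polish procedure, the one RMA uses, so that mismatch is absent. I can use the files as delivered and do the ordinary analysis.

1. I will leave the values on their present scale. They are already log2 and need no offset or further transformation.

2. I will call an exon present at an age if its detection p-value is below 0.05 in at least four of the eight hearts.

3. I will keep uniquely hybridizing exons present at either age, provided their gene has at least half its exons present at each age. If weakly expressed genes look noisy, I may drop those below the median.

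4. For every heart, I will subtract the gene signal from the exon signal and test these values between ages, allowing for multiple testing. The adult-minus-newborn difference is the splicing index, SI = ΔE − ΔG. A negative value suggests more skipping in adults.

5. As routine quality control, I will plot SI against ΔG, expecting a correlation near zero. I will also count significant skipped and included exons separately in rising and falling genes. Anything from about 30:70 to 70:30 would be unremarkable, whereas a split near 90:10 that flipped with gene direction would send me back to the processing.

6. I will pass the strongest candidates on for RT-PCR, since even properly matched summaries do not establish that an individual event is real.

Nothing needs rerunning, so I can start on the filters today.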